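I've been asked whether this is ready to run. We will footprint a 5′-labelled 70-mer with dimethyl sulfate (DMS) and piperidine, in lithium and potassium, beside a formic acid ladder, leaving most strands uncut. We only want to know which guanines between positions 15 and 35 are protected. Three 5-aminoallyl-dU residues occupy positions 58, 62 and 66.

Overdigestion is the usual fear, but most strands will stay whole. I am more interested in whether the treatment has unintended targets, whose products could be misassigned. In 14-3-3 protein crystals, a linker can sit where the intended phosphorylated motif belongs, probably because the kinase modified it too.

Aminoallyl-dU is such a target, giving bands in both the DMS and formic acid reactions. To corrupt an upward count, though, those bands must fall within or below my region. Their labelled fragments will be 57, 61 and 65 nucleotides long, while mine span 14 to 34.

The plan can run unchanged. Across positions 15 to 35, I'll read the ladder as A plus G and the DMS lanes as G, then score protection normally.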